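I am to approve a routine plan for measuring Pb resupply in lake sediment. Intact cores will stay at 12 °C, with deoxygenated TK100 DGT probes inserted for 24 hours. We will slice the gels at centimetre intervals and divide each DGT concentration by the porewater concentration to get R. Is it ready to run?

Oxygen carried in on the probes would be the obvious worry, but they are deoxygenated. I am less sure about pressing an ion exchanger against material that nobody stirs. An exchanger gives something back for whatever it takes, and if that accumulates, it can loosen the very stock being assessed.

TK100 gives back protons. In soil, its Pb values run about three to ten times those from Chelex, probably because the acid frees sorbed Pb. Sediment is only a suspect, but the same process would make me overstate how readily the lake bed replenishes its porewater.

So the plan needs one change. I will measure Pb resupply with Chelex probes, and pair them with TK100 in the same cores, at the same depths and for the same 24 hours. A clear TK100 excess would point to mobilization, even with R below 1, and comparing pH at the probe face with the bulk would test the explanation. The R that I report will come from Chelex.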